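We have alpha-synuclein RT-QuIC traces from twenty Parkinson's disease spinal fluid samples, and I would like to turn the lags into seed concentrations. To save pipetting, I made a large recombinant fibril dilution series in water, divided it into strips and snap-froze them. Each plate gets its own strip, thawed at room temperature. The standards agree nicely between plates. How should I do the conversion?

Replace the standards before converting anything. Even one freeze can make water-diluted fibrils seed sooner, particularly at the bottom of the series, so your strips could agree while all making patients read low. Spinal fluid adds its own effect, which may be acceleration or inhibition.

1. Keep single-use aliquots of concentrate, and dilute one into seed-negative spinal fluid for calibration. Recombinant seeds in that fluid show no obvious change with freezing.
2. Add an identical dose to negative fluid from several donors and to water. Extend the run, because donors can differ by hours.
3. Include a frozen strip, a fresh water series and unseeded controls, all in replicate. Evidence for the freezing effect is limited, so check both the lag shift and the slope in your assay.
4. Rerun the patients beside the spinal fluid standards. Fit lag = a − b × log10(concentration) where it is straight, then calculate concentration = 10^((a − lag)/b).

Present the values as approximate recombinant seed equivalents, together with the donor spread. Flag samples containing red cells, which tend to read low.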